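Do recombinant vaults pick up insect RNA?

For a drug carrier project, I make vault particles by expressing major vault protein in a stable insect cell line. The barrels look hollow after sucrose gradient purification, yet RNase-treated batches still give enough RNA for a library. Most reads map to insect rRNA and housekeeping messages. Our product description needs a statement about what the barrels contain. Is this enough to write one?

Top answer: RNA from cells can reach a particle's gradient position and resist digestion even when the particle is absent, probably because other complexes cover it. Hollow barrels contribute so little RNA that this material could dominate your library. Listing the reads as contents would then overstate loading.

Make vault-free batches from the parental line, matching cell number and every treatment, preferably in three paired runs. Crucially, take the sucrose fraction where vaults would have been, however blank it appears. Unfractionated insect RNA is no replacement, as it has skipped the purification.

Sequence both sets and calculate each transcript's share of vault reads divided by its share of parental reads. Shortlist well-detected transcripts with ratios of eight or more and a false discovery rate below 1% in edgeR. Compare actual amounts by RT-qPCR from equal volumes, then see whether breaking the barrels exposes the shortlisted RNAs to RNase, with parental fractions handled alike.

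Your statement should say that unenriched species were not distinguishable from process background. Evidence for this effect comes from a narrow range of capsid work, so only these runs will show its extent for vaults.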